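Green cells may not represent the whole neural graft

In human cortical progenitor grafts in mouse cortex, some human neurons are EGFP-dim or negative despite an EGFP knock-in at the AAVS1 safe harbor, an observation that rests on uncounted histology. Fluorescence-guided patching misses these cells. It is therefore unsafe to assume that EGFP labels every cell, patch the green ones, and treat them as the whole graft.

Identify graft neurons independently of the reporter. One workable method is to stain fixed sections for STEM121, which marks human cytoplasm, and MAP2, which marks neurons without establishing functional maturity. Block 18 µm sections with 10% goat serum, 0.5% BSA and 0.3% Triton. Apply primary antibodies overnight at 4 °C, then secondaries for 1 hour at room temperature, leaving the green channel free. Look for double-positive neurons with little or no EGFP.

This staining requires fixed tissue, so it cannot guide patching. When recording, fill cells with Alexa Fluor 594 and confirm their human origin afterward with STEM121. Because confirming identity does not correct sampling, report firing and synaptic input rates as describing EGFP-positive neurons. These steps hold whatever causes the dimness.

Transgenes can be epigenetically silenced, and one possible explanation is silencing during neuronal differentiation, which could hide mature, connected neurons and understate graft maturity. Alternatively, expression may be mosaic before grafting or fade regardless of maturity, leaving green cells an incomplete but representative sample. Some green neurons fire and receive synaptic input, so maturation does not always switch EGFP off.

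If your system differs, select STEM121 and MAP2 double-positive neurons with the green channel hidden, then score native EGFP. If nearly all are bright, patch as usual; otherwise, report the missed fraction alongside your recordings.

The histology applies to H1-derived cortical neuroepithelial stem cells, line H1JA-APCE, in NSG mouse cortex twelve weeks after grafting. In bench experience with this cell type, EGFP delivered by various methods also fades as neurons differentiate. For other cell types, reporters and graft ages, assume neither complete labeling nor reporter loss.

By default, identify graft neurons with an independent human marker and restrict conclusions from green-cell recordings to EGFP-positive neurons.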